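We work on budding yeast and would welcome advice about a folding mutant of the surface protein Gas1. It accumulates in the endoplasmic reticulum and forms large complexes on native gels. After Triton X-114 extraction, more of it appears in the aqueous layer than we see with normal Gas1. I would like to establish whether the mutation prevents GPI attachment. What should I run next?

Repeat the extraction, treating the lysate with 3 M guanidine before splitting phases, because those complexes could keep anchored Gas1 aqueous. Dilute to roughly 0.5 M, warm and spin. Hold back the anchor-cleaving enzyme PIPLC, as that much guanidine can block it. First replace the aqueous layer with eleven volumes of 0.1% Triton X-114 buffer per volume of detergent phase. Chill, incubate with and without PIPLC, and partition once more. Depletion from detergent by the enzyme indicates attachment. This approach is borrowed from limited mammalian work, so verify it with normal Gas1 alongside.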